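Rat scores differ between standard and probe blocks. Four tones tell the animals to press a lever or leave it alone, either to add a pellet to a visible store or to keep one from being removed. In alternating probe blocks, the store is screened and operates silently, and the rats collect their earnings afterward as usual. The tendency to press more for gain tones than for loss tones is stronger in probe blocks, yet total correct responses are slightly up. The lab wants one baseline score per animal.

This pattern arises when hiding outcomes reduces pressing mostly on loss trials. Correct withholding improves, active avoidance worsens, and gain trials move little. Both loss-trial changes enlarge measured Pavlovian bias, and total accuracy rises if the improvement outweighs the decline. Probe blocks are therefore no neutral baseline, and pooling them would inflate the score relative to standard testing.

Give each rat two scores, one per block type, using percent correct: (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Use the standard-block score for comparisons with experiments that always reveal outcomes. Test the difference with a mixed model crossing action, valence, block type and centered block number, including a by-rat slope for the first three factors' interaction if estimable.

Plot the four accuracies before assigning a cause. Reduced apparent control could strengthen Pavlovian responding, but general hesitancy can look identical when go-to-win is near ceiling. A trial-level logistic refit shows whether the increase depends on using percentages. The expectation rests on limited human evidence, so verify it in your rats by comparing each probe block with its neighbors.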